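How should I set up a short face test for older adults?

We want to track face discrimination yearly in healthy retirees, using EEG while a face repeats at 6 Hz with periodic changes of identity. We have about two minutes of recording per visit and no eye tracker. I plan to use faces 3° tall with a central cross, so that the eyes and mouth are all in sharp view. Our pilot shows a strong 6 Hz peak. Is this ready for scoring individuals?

Keeping the whole face near the fovea is the usual way to try to make gaze irrelevant, but it sharply weakens the identity response without evidently removing fixation differences. Even in young adults, expect a central cross at 3° to miss about half, and only about one person in seven to pass at all of five positions. Your 6 Hz peak is no reassurance, as it persists with tiny faces.

Enlarge the faces to at least 6.7°, where detection flattens out. At 70 cm, that is 8.2 cm. Put the cross just below the nasion, the dip between the eyes. The size advice is firm, while the position is a compromise with limited support.

Sum the identity harmonics, excluding multiples of 6 Hz, over occipitotemporal channels. Require (target amplitude − noise mean)/noise SD > 1.64, using about 20 neighboring bins without the adjacent and two most extreme ones.

Roughly 15% of young adults will still miss, so retest at other positions before inferring decline. Retirees may differ, so pilot the detection rate and record longer if needed.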